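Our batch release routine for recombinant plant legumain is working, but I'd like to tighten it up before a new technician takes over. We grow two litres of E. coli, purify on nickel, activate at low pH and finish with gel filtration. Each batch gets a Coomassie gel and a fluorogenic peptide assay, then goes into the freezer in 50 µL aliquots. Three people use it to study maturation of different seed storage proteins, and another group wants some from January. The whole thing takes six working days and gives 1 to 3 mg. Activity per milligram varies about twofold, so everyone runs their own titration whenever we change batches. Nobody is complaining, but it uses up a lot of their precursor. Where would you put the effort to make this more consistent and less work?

I'd put the effort into measuring active enzyme once per batch and dispensing every batch at the same active concentration. Your purification is fine. Twofold variation per milligram is unsurprising for an acid-activated legumain, and probably reflects how much of the protein is active.

- Titrate the active sites. Incubate a fixed amount of enzyme for 30 to 60 minutes with about eight concentrations of an irreversible inhibitor, such as the chloromethyl ketone caspase-1 inhibitor commonly used for legumains. Dilute into your peptide assay and extrapolate the linear decline to zero activity. If that proves fiddly, standardising on activity units is nearly as useful.

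- Fix the assay conditions. Specify pH, temperature, substrate concentration and fresh DTT, and include a free fluorophore curve and a reference aliquot each time. Reserve about 30 reference aliquots at minus 80°C, and overlap old and new references before they run out.

- Release on a thawed aliquot, since that is what people use. A reasonable starting limit is within 15 to 20% of the reference after adjustment, with the usual gel pattern.

- Check once that peptide activity predicts precursor cleavage. Compare two or three batches at matched activity on each user's substrate. If they agree, everyone can drop their titrations. If not, have the technician run one short time course per batch with the most plentiful precursor.

The next biggest saving is changing batches less often. Before January, ask the other group what they need, then pool three or four passing preps, or scale up, to make a lot lasting six to twelve months. Recheck it quarterly, and use 10 µL aliquots if people are refreezing or discarding leftovers. Ship on dry ice with the active concentration and assay conditions.

For the handover, write down the activation pH, time, temperature and protein concentration, measuring pH in the sample itself, as this is the likeliest source of variation. Have the technician do one prep alongside you and one alone, both of which can go into the pool.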